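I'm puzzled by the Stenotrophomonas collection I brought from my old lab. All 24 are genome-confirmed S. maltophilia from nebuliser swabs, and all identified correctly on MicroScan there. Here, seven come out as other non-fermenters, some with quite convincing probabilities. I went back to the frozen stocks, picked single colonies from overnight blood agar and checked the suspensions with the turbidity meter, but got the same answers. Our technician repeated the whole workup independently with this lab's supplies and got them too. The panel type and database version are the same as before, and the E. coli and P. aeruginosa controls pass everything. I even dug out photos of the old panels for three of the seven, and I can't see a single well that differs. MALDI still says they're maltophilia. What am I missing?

You're most likely missing the oxidase result. It is done off the panel and entered separately, but it feeds into the biotype number, so identical wells can give different names. S. maltophilia is conventionally oxidase negative, yet a sizeable minority of strains can test positive, depending on the product and timing. Your technician's repeat would have shared this lab's reagent, and E. coli and P. aeruginosa are too clear-cut to expose the difference.

Compare the oxidase entries for the seven with the other 17, and with the old reports if you can get them. Then re-enter the same well results with oxidase negative. If S. maltophilia comes back at 85% probability or more, that points to oxidase without using another panel. Change the recorded result only after retesting with a different product, since the entry must come from a reading and never from the known identity.

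These are the possibilities, likeliest first:

- This lab's oxidase product reacts differently, perhaps because it is more sensitive. Tetramethyl reagents pick up weaker reactions than dimethyl ones, and swabs, liquids and strips can differ. Ask your old lab what they used and test both side by side on the same overnight blood agar growth, including a few of the 17 and both controls. If the old product reads the seven as negative and passes the controls, record both readings and use it for this collection.
- The reading or entry convention differs. Your old lab may have ignored late colour or entered negative routinely for suspected Steno. Use fresh reagent, a plastic loop and a timer set to the insert's window, often 10 to 30 seconds.
- The wells are being scored differently. A reader can call a borderline well differently even when photos look alike. If the oxidase entries match, compare the old and new biotype numbers digit by digit to locate the reaction, then read it by eye. If the numbers are identical too, ask the manufacturer to check the software configuration.

With genomes and MALDI agreeing, your collection is sound and needs no resequencing. If some strains are positive with both products within their proper windows, record them as oxidase-positive S. maltophilia and rely on MALDI for their identity. Keep an isolate on which the products disagree as a control for new lots and future reagent changes.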